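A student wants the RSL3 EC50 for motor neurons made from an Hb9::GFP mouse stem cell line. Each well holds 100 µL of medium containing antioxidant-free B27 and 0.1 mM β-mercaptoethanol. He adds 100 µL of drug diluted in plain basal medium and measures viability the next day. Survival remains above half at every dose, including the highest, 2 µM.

Survival after RSL3 reflects the medium as well as the neuron.

**1. Why might these cells only appear resistant?**

His addition merely halved the β-mercaptoethanol (BME), leaving 0.05 mM. This thiol can protect against RSL3 even though GPX4 lies downstream of cysteine uptake and the B27 lacks antioxidants.

**2. How should he repeat the measurement?**

He should divide one differentiation into matched arms, keeping 0.1 mM BME in one and thoroughly replacing the other's medium with a BME-free version. Drug dilutions must match each arm. Each needs its own blanks, healthy vehicle controls and 24 hours of twofold RSL3 dilutions from 2 µM to subnanomolar levels. The BME-free curve supplies his EC50. Rescue by 1 µM ferrostatin-1 supports ferroptosis, while BODIPY-C11 confirmation requires GFP-free cells because the signals overlap.

**3. How can he tell whether BME mattered?**

Evidence from different labs is mixed, so he should calculate his own ratio: EC50 with BME divided by EC50 without it. If the BME arm never drops to half viability, he reports protection greater than 2 µM divided by the BME-free EC50.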